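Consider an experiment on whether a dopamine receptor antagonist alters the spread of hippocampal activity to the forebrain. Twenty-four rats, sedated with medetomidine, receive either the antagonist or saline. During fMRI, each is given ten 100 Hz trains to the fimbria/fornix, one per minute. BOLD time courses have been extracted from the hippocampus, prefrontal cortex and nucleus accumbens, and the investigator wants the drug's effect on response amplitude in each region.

High-frequency fimbria/fornix stimulation leaves the first hippocampal response elevated in roughly half of rats, probably through afterdischarges. These rats also respond differently much later, so discarding train one cannot stop an uneven mix from mimicking a drug effect. Before averaging, and blind to treatment, label each session prolonged or brief by that first response. Compare drug with saline within a label, using each rat's regional mean for trains five to ten. Also report class counts and the all-animal comparison, since the drug might change class membership. The marker is indirect, so confirm it electrophysiologically where possible.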